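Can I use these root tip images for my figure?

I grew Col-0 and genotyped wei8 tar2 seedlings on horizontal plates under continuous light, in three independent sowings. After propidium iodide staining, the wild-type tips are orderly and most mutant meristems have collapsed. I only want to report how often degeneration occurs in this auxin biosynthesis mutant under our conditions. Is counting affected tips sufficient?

The visible severity of an auxin shortage depends on plate orientation and light history. That matters for mild mutants such as wei8 alone, which can seem healthy until grown vertically for three days in darkness and four in light. Yours is the strong double mutant, and its defect is already plain, so go ahead with your images. Define degeneration consistently, score with the labels hidden, and divide affected tips by total tips for each genotype and sowing. Put the growth conditions in the legend.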